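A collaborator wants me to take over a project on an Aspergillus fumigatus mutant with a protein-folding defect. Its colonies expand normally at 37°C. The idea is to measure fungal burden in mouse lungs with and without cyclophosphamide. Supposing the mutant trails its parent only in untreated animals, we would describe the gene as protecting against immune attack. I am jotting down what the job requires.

That description assumes the drug changes only immunity, but it also cools mice by about 1°C. Untreated animals get close to 38°C each night, and our plates say nothing about that temperature.

The case I know concerns Histoplasma pmt2 in early mouse lung infection. That mutant looks fine at 37°C, hardly grows on agar at 38°C, and is fully rescued by cyclophosphamide, probably through cooling, though possibly through immunosuppression. Aspergillus is a different fungus, so I take this as a prompt to test ours.

I need parent, mutant and complement growing at 36, 37 and 38°C, on plates and in liquid, with a calibrated probe in the medium. The useful number is mutant growth rate over parent growth rate, from three or more independent runs. A drop with heat that the complement corrects would undermine our proposed claim. I also need core temperatures from drug and vehicle animals, including nights, from baseline to harvest.

I'll book the incubators first, and accept the immune reading provided relative growth and viability hold steady over the temperatures our mice actually reach.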